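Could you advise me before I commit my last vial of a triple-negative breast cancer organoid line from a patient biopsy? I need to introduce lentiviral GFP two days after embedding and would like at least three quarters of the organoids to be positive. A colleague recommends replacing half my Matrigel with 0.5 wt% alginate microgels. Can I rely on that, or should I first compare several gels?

Yes, you can rely on it for these organoids, and you can skip the gel comparison. That formulation gives roughly nine positive organoids in ten, whereas virus added above plain, set Matrigel labels hardly any. The figure refers to whole organoids, which may still include some unlabeled cells. Combine the packed microgels and Matrigel in equal parts at 4 °C, add your organoids, and give the domes 5–10 minutes at 37 °C. On day two, supply the vector in the medium overnight, using your spare wells to titrate the dose.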